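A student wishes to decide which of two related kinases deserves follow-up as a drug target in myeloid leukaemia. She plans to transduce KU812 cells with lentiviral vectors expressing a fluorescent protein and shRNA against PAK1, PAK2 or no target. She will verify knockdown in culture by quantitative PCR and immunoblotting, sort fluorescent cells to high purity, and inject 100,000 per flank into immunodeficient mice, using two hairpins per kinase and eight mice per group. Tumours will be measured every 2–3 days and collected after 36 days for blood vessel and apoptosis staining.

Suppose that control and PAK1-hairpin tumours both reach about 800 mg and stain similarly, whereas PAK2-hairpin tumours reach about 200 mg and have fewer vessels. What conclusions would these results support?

The negative PAK1 result needs the closest look, because knockdown is verified in culture while the tumours grow for 36 days. Hairpin silencing or outgrowth of poorly silenced cells could restore PAK1 and conceal a requirement for it. To produce control-sized tumours, however, escape would have to be early and extensive with both hairpins. If only a tenth of the sorted cells could grow, they would start more than three doublings behind, which should appear as a lag in the frequent measurements and probably as a lower final weight. Gradual silencing should likewise leave an early delay. The same vector system also sustains a fourfold PAK2 effect. Escape could therefore hide a small PAK1 contribution, but is unlikely to hide one comparable to that of PAK2. Immunoblotting the collected tumours would be an easy confirmation.

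Off-target toxicity could in principle explain the small PAK2 tumours. Two independent hairpins would have to produce the same unintended phenotype, which is unlikely provided that both reduce growth and leave PAK1 intact.

The vessel result carries less mechanistic weight. PAK2 loss might reduce the cells' ability to recruit vessels, but tumours that grow slowly for other reasons can also be less vascularised. A fourfold size difference is enough to matter here, so attributing the growth defect to angiogenesis would need vessel density in size-matched tumours and a direct test of endothelial responses.

The results would support choosing PAK2 for follow-up. Its knockdown reduces KU812 xenograft mass by about 75% and is accompanied by fewer vessels, whereas PAK1 knockdown at the level achieved has no detectable effect, and the endogenous PAK1 does not make up for reduced PAK2. The conclusion applies to this cell line in a flank model. Because depletion removes the whole protein, a useful next step is rescue with hairpin-resistant wild-type versus kinase-dead PAK2, to establish whether a kinase inhibitor could reproduce the benefit.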